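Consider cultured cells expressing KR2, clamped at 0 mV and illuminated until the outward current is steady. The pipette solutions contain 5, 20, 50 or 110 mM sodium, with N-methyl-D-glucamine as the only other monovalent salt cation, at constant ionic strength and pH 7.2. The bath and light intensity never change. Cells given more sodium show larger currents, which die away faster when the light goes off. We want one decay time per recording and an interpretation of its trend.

Begin with a single pump, which must collect an ion from the cytoplasm to complete a transport cycle. In a minimal model, the wait averages 1/(kc), where c is the sodium concentration and k is the uptake constant. If the other steps take t₀, a cycle lasts T = t₀ + 1/(kc). Stationary current is proportional to 1/T, so it rises with sodium and eventually saturates.

A second substrate would add its own rate to kc. This becomes a concern when sodium is replaced with roughly 100 mM potassium, which KR2 can transport weakly. Published findings on that are mixed, so check it if you ever use such solutions. Here the replacement is N-methyl-D-glucamine, which is not pumped. There is no potassium term, and the ordinary sodium analysis applies.

When illumination stops, pumps already cycling finish their turns. Approximate the resulting current as I(t) = A₁exp(−t/τ₁) + A₂exp(−t/τ₂). Its initial value is A₁ + A₂, and its integral, the charge moved, is A₁τ₁ + A₂τ₂. A single exponential with the same initial value and charge must therefore have the time constant

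τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂).

This is not identical to T, but it too should shorten as the wait for an ion shrinks. The procedure follows directly.

1. Subtract the dark holding current from each recording.
2. Average the illuminated plateau and divide by cell capacitance to allow for cell size.
3. Fit the two exponentials from the moment of light-off, and inspect the residuals.
4. Calculate τ for each cell.
5. Plot current density and τ against sodium, showing the variation between cells.

Give particular weight to τ, since expression level scales the amplitudes but cancels from their ratio. Larger currents together with shorter decays indicate that sodium supply limits pumping at the lower concentrations.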